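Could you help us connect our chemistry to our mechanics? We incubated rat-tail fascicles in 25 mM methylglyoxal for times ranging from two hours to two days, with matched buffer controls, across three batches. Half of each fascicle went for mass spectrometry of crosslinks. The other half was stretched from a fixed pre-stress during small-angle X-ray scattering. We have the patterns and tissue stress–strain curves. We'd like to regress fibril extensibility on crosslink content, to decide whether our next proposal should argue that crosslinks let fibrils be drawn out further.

The choice of response variable matters most here. Methylglyoxal can progressively shorten the period at pre-stress, D₀, by as much as 1–2 nm. Untreated fibrils lengthen by only about 2 nm before yield. Since crosslinks also accumulate with time, strain calculated from each sample's D₀ could correlate convincingly with crosslink content even if every fibril yielded at the same period.

I would work in this order.

1. Plot D₀ against incubation time and crosslink content. Compare any shift with your controls' extension to yield. If it is negligible, regress ordinary strain. The expected size rests on limited evidence, so let your own baselines decide.

2. If D₀ moves, draw every sample's stress curve against absolute D in nanometres.

3. Find tissue yield using a 0.2% strain offset, and record D_yield. Examine the peak in that frame. Where loaded and relaxing populations have separated, use two Gaussians and keep their periods distinct.

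4. Regress D_yield, D₀ and their difference separately on crosslink content, with batch in each model. The extension slope equals the D_yield slope minus the D₀ slope. Report all three with confidence intervals, and show percentage strain as a secondary result.

5. Estimate fibril stress as tissue stress divided by 0.74, the approximate fibril area fraction, provided matrix load is negligible. Take the maximum slope of smoothed fibril stress against D as stiffness in MPa/nm, and regress that too. Keep batch in, as it can shift stresses by about a third.

Argue that more heavily crosslinked fibrils reach a longer period only if D_yield rises. If it is flat within a narrow interval while D₀ falls, build the proposal around initial shortening that is recovered under load.

In either case, D alone does not establish molecular strain, and a correlation does not show that crosslinks are the cause. Your dose is also far above physiological levels, so claims about ageing would need measurements in aged tissue.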